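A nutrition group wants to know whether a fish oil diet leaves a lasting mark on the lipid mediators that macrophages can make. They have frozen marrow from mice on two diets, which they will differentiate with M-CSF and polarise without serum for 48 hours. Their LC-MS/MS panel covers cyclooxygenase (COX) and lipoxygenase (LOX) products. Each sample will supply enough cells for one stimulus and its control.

Start from what a peak represents. Lipid mediators are made on demand, so the amount measured depends on the enzymes present, the available substrate and how well the trigger brings them together. It reflects capacity only if activation is strong. With weak activation, minor products fall below detection in both diet groups, concealing any difference.

The customary trigger, ionophore A23187 at 2.5 µM for 15 minutes, can be weak in mouse bone marrow-derived macrophages. Staphylococcus aureus-conditioned medium tends to yield substantially more COX and 5-, 12- and 15-LOX products. It follows that the one available stimulus should be conditioned medium.

1. Potency must be constant, so use a single batch. Obtain it ready-made, or shake a laboratory strain in brain heart infusion broth for 18 hours at 37 °C under biosafety level 2, spin at 3,400 × g for 10 minutes and filter the supernatant at 0.22 µm.
2. Substrate release depends on calcium, so change six-well cultures into 1.5 mL PBS with 1 mM calcium chloride.
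3. Add 15 µL conditioned medium (1% v/v) for 3 hours at 37 °C. Broth could have effects of its own, so give controls of each phenotype 1% uninoculated broth.
4. To stop reactions and track losses, move supernatants into 3 mL ice-cold methanol with deuterated standards. After more than 2 hours at −20 °C, centrifuge, acidify and extract on C18.
5. For each class, calculate induction = (stimulated amount/protein) ÷ (vehicle amount/protein).

Signal could also come from the stimulus itself or from dying cells, so include a cell-free stimulus blank and check viability. Match the diet groups by sex, since female cells may produce several times more.

The evidence is limited, laboratories disagree, and the advantage may partly reflect longer incubation. Confirm induction in your first cultures, and titrate dose and time if it is poor or cells are lost.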